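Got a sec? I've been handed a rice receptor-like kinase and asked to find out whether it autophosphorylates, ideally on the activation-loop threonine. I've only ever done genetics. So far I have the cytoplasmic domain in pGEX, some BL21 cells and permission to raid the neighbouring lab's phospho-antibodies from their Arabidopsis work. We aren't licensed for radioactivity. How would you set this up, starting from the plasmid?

I'd compare wild type with a kinase-dead mutant on an anti-phosphothreonine blot. Active receptor-like kinases usually autophosphorylate inside E. coli, so purification may give you the answer.

Sequence the plasmid, then align your kinase with BRI1 or BAK1 to design two mutants: the conserved ATP-binding lysine to glutamate, and the activation-loop threonine to alanine. Check for an arginine before the catalytic aspartate, since non-RD kinases, common in rice, often autophosphorylate mainly outside the loop.

Grow 500 mL of each to OD600 0.6 and induce with 0.2 mM IPTG overnight at 18 °C. Sonicate in 50 mM Tris pH 8, 150 mM NaCl, 1 mM DTT and protease inhibitors. Bind cleared lysate to glutathione resin, wash, and elute with 10 mM glutathione at pH 8.

Incubate 1 µg with and without 200 µM ATP for an hour at 25 °C, in Tris pH 7.5 with 10 mM MgCl2 and 2 mM MnCl2. Include a lambda phosphatase-treated sample, and block with BSA, as milk contains phosphoproteins. Phosphatase-sensitive signal absent from the dead mutant at equal loading shows autophosphorylation. It doesn't identify the residue, since that mutant loses every site. If blots are blank, try a Phos-tag gel.

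Borrow site-specific antibodies only if the surrounding sequence is conserved. Even then they may bind other phosphorylated residues, so test them on all three proteins alongside anti-phosphothreonine. If the alanine mutant keeps its signal, that antibody isn't site-specific. If it loses signal, check that it still autophosphorylates elsewhere, because it could simply be inactive. To establish the site, send wild-type and dead bands for tandem mass spectrometry.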